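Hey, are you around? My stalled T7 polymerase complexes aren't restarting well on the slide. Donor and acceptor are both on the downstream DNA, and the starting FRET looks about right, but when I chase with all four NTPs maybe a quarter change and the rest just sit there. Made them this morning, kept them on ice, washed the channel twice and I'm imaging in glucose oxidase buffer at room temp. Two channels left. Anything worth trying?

Yes, try fresh complexes with fresh imaging buffer. My best bet is that most of those DNAs have lost their polymerase or never had an active one. With both dyes on the DNA, the starting FRET doesn't prove it's there. Glucose oxidase may also have acidified the buffer, or the NTPs may be tying up your magnesium.

Before spending a channel, spot the leftover imaging mix on pH paper. Remake it with 50 mM Tris at pH 7.9 and fresh DTT, adding the oxidase just before use. Chase the used channel again with 1 mM of each NTP and 10 to 15 mM MgCl2, watching an unbleached field for five minutes. If more molecules go, it was the chase conditions.

If not, wash out the NTPs thoroughly and, provided the promoter is accessible, add about 100 nM polymerase with your stalling nucleotides for 5 to 10 minutes. Rinse and chase. A rescue points to missing polymerase, so load the next channel that way. Otherwise, make a fresh batch in a tube, wash once gently and chase within minutes, at 30 °C if you can.

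Save the last channel to repeat whatever works. If nothing helps, use it to collect the responding quarter, then check stalling and extension on a denaturing gel.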